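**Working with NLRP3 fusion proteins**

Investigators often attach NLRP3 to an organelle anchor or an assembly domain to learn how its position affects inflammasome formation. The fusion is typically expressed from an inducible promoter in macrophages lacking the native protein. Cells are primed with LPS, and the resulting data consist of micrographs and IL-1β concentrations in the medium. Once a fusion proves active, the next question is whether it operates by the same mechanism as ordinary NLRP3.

The customary test is to add MCC950 and treat continued secretion as proof that the NACHT domain has been bypassed. This confuses dependence on a domain with sensitivity to one of its inhibitors. MCC950 secures the closed form of NACHT, and enforced clustering is thought to destabilize that form. Resistance can arise with no mutation, even when the drug is present throughout protein synthesis.

**Sort the constructs.** Compare localization and cytokine release in primed, induced cultures in the presence and absence of nigericin. Membrane-bound fusions that need the trigger generally retain sensitivity. Punctate, self-activating fusions are likely to show little or no inhibition across 0.1–10 µM MCC950.

**Vary the mechanism of inhibition.** This is the most informative step. In parallel with MCC950, titrate two covalent agents, oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the putative ATP-site ligand CY-09 (1.5–6 µM), and the deubiquitinase inhibitor G5 (0.3–1.25 µM). Preincubate for 30 minutes, add LPS and inducer, and recover the medium after roughly 11 hours. Residual activity is 100 × treated/vehicle, with both values from the same construct.

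**Validate the assay.** Wild-type NLRP3 plus nigericin confirms MCC950 potency. R258W confirms it under trigger-free conditions, because constitutive activity does not itself confer resistance. A trimerized pyrin domain, which engages ASC directly, reveals effects on priming, viability or downstream events, so usable doses must leave it unaffected. A Walker A substitution in the fusion establishes whether ATP binding is required.

**Read the pattern.** A fusion that escapes MCC950 alone and requires ATP binding remains NACHT-dependent. One that escapes every compound and works without ATP binding may simply be holding pyrin domains together.

These guidelines derive from a small set of fusions in immortalized mouse macrophages. Neither loosening nor loss of drug binding has been measured directly in them, and the same comparisons should be repeated before extending the conclusions to human or endogenous protein.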